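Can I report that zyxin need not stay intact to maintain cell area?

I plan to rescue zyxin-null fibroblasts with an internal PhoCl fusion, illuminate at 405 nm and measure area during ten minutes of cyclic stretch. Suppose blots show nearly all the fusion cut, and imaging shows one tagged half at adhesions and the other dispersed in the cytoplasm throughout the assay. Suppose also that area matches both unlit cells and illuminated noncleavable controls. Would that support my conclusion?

Unchanged area can arise because a protein remains connected, or because the cell manages without the connection. The first possibility matters whenever illumination is simply taken as proof of disconnection. Fibroblast talin is the cautionary case: PhoCl inserts produce no collapse under intense violet light, although opening the linkage with AsLOV2-Zdk2 collapses many cells in tens of seconds.

Your blots and images would settle that concern. The blots would establish that very little intact fusion remains, and the different locations of the halves would establish that they are apart while you measure. You could not blame the unchanged cells on a failure to disconnect. You would also be stretching them, so the result would cover cells under mechanical stress.

PhoCl remains useful for photocleavage, and with that evidence there would be no reason to rebuild your construct around another switch. Present the blots and localization images beside the area curves, and report that an intact connection at this position in zyxin is unnecessary for maintaining area over those ten minutes of stretch.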